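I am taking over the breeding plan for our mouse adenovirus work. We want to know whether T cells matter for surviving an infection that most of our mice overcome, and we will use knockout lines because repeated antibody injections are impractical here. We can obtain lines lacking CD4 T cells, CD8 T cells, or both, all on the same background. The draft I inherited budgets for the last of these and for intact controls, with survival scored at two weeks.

Switching from antibodies to genetics leaves the logic unchanged. If mice lacking both subsets do as well as controls, I still will not know what happens when one subset acts alone. An unrestrained partial response might be more harmful than no response, so the draft could end the project for the wrong reason.

I need all four genotypes in the first cohort, matched for age and sex, with numbers chosen to detect effects in the singly deficient lines. I will compare each deficient line with controls by log-rank at 0.05/3, then make corrected comparisons between the double and each single. I will also extend observation to about three weeks, recording weight every day and tissue virus in the survivors. Slow recovery or lingering virus would justify continuing even with equal survival.

Lifelong deficiencies allow developmental compensation, so I should stain the affected organ to see which cells are really there. Also, better survival after losing both subsets has support from only one immunodeficient depletion model, and other models disagree. I will check all three outcomes across our genotypes before assuming any ranking.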